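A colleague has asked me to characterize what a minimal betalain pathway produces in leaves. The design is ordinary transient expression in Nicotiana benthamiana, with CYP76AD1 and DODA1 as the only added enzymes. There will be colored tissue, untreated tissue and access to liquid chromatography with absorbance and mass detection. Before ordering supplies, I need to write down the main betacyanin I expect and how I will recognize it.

Which enzyme performs the last step? Ours get as far as betanidin, which is unstable and may never show up. Any glucoside will be the host's work, and I have no reason to assume that the host copies beet by using position 5. My prediction is therefore not betanin. The leading candidate in these leaves is gomphrenin I, the 6-O-glucoside, perhaps formed by an enzyme that normally handles flavonols.

That changes my order. Both isomers appear at m/z 551 and absorb around 538 nm, so the detectors alone would let me confirm whichever name I already believed. I need a standard of each and a C18 gradient that pulls them apart. Then I can assign the leaf peak by retention time and test it with two separate spikes. Only the matching compound should merge cleanly into it.

I will also ask for leaves with an added 5-O-glucosyltransferase, where betanin should take over. Since the evidence is slight and nobody has pinned down the host enzyme, the prediction stays provisional until checked.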